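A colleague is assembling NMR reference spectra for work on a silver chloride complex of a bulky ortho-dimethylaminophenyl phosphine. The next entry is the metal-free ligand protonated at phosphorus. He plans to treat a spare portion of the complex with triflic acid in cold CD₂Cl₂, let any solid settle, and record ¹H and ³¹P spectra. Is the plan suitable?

The choice of acid becomes a problem when the goal is to protonate nitrogen while keeping silver on phosphorus. In at least one complex of this family, triflic acid defeats that goal by protonating phosphorus and displacing the metal. That job calls for HCl at −70 °C.

This entry, however, is for the metal-free, P-protonated ligand. The reaction that triflic acid causes is exactly the one he needs, and switching to cold HCl could leave him with a silver complex that does not belong under that heading.

He should make the ordinary identity checks. The proton-decoupled ³¹P spectrum should contain a singlet, and the ¹H spectrum should contain a P–H doublet with a splitting of roughly 500 Hz. Turning proton decoupling off should reveal the same splitting at phosphorus. He should note the temperature and amount of acid with the entry so that later comparisons use matching conditions.

The plan is suitable, and he should go ahead with triflic acid as written.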